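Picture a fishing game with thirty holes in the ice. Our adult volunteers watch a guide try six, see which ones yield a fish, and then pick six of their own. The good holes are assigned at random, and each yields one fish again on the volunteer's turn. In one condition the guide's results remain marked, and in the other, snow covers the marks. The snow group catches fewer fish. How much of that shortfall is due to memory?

If you say all of it, you may be counting people who remembered all six holes as forgetful. Covering the marks can prompt a minority to follow the guide exactly, even to the empty holes. Practice and a good quiz score don't rule this out, and the group average can look just as it would if everyone's memory had slipped.

So go person by person. Set aside rounds where the guide caught six fish, since copying those is correct. Anyone who picks precisely the guide's holes on at least half the other rounds counts as a habitual copier. Could that be luck? If you remembered four good holes and guessed the other two from the remaining 26, you would match once in 325 tries.

Now compare the proportion of copiers across conditions, try other cutoffs, and show the shortfall with and without them. If little remains, the loss is concentrated in those people. That is only a description, since the snow affects who copies. To learn why they do it, ask them, and test their recall of holes and catches separately.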